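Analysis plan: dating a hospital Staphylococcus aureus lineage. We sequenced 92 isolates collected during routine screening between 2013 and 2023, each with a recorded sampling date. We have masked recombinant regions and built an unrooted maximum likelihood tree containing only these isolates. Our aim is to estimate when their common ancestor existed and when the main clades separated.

The root will be estimated together with the dates. Root-to-tip regression, used by TreeTime and by rtt before node.dating, ignores shared ancestry and can misplace the root even under a correct clock. It will serve only to explore temporal signal.

1. We will convert branch lengths to substitutions and run BactDating with `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`.

2. In DiagnoDating, we will simulate substitutions on the dated tree. We will compare simulated and observed branch lengths by mean, variance, maximum and internal share of total length, correcting for false discovery rate.

3. On posterior trees, for each branch with l substitutions, we will draw u uniformly between F(l−1) and F(l), where F is the Poisson cumulative distribution with mean rate × duration. We will test qnorm(u) against N(0,1) by Anderson-Darling and report the median p-value.

If either check gives p < 0.05, we will inspect extreme branches and consider rate variation, remaining recombination, population structure and weak temporal signal. Passing will not be presented as proof of the dates.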